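**Interpreting GAL80 crosses**

Someone tracing descending neurons in young mouse cortex would naturally assume that unlabelled cells belong to the other projection class. However, small injections miss the earliest-born group, which then gets classified without evidence. Any tool may reach only part of the population it is meant to define.

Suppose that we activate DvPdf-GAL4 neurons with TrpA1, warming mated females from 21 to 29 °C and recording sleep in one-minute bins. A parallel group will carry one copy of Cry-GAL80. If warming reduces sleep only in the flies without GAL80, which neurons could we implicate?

This reading also equates the cells targeted with the cells reached, though coverage can differ by subtype. As with the tracer, GAL80's misses would be misfiled. We might credit PDF neurons with an effect that vanished while they were still being activated.

Among this driver's small ventrolateral and dorsolateral neurons, GAL80 removes two cells per hemisphere where CRY staining predicts six. The four PDF-positive small ventrolateral neurons (s-LNvs) escape.

1. Image GFP at the same GAL80 copy number, beside siblings without it.
2. Identify cells by PDF and PER staining, and score projections too.
3. Confirm loss in the fifth s-LNv and the CRY-positive dorsolateral neuron.
4. Attribute the lost effect to those two evening cells. Treat PDF neurons and, less certainly, CRY-negative dorsolateral neurons as still activated.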